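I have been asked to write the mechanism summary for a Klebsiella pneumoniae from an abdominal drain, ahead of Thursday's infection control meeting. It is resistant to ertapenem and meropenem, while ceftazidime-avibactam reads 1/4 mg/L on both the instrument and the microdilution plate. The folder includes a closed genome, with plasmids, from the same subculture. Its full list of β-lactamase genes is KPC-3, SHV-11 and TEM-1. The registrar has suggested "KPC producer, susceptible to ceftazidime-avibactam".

The usual reading takes this susceptibility to mean a serine enzyme, which can overlook a metallo-β-lactamase that has too little zinc in test media to confer resistance. That matters when the MIC is the only evidence against class B. Here I have the complete chromosome and plasmids of the very culture we tested, and they encode no such enzyme. There is nothing for low zinc to conceal, and KPC-3 explains both results. I will accept the registrar's wording and report the MIC as measured, with no further testing.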